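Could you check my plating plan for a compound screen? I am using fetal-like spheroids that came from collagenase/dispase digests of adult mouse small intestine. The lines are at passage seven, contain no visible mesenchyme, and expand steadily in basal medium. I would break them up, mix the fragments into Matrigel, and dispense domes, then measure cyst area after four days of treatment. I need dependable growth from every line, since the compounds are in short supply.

Your domes are the right format. Direct embedding is unreliable when an adult wall digest is first put into culture, and at that stage the cells need an hour on set gel in liquid medium before being covered. Your lines are at passage seven, so they are well past that requirement.

1. Collect the spheroids while they are expanded but still clear.
2. Fragment them to a similar size, wash, and resuspend in cold Matrigel at a consistent density.
3. Dispense equal domes, mixing the suspension frequently, and let them set at 37°C.
4. Add your usual basal medium with compound or matched vehicle, and renew it after two days. Avoid adding EGF/Noggin/R-spondin, in which these spheroids darken and shrink unless replated every two days.
5. Image each well at the start and on day four, and express its growth relative to vehicle wells from the same line and plate.

Randomise treatment positions, and treat lines from separate mice as your biological replicates. Keep the stocks on their normal replating schedule of four to six days.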